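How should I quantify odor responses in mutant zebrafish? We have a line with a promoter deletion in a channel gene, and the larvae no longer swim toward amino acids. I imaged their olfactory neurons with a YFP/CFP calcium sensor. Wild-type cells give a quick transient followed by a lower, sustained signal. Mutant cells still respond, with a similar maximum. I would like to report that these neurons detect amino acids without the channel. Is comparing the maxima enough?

No. Your deletion could spoil the behavior while leaving some channel in these cells, and the maximum only measures the transient.

The worm gene tax-2 illustrates the risk. In AFD neurons, the promoter allele p694 enhances the late rise during CO2, whereas the null ot25 removes it. Neither silences the cell, so both would pass as "still responding." Whether your alleles would disagree is unknown, but you can find out as follows.

1. Obtain a true null and cross in the same sensor. The null tests requirement, and your promoter line remains a useful comparison.
2. Look up the promoter driving the sensor, since its activity may depend on your gene. Worms lacking tax-2, for instance, express gcy-8-driven sensors poorly. Raise and genotype faint larvae, or you may discard the very homozygotes you need.
3. Sequence both mutations to confirm that they match the stock records.
4. Measure resting fluorescence in every genotype. Increase exposure if the null is dim, and record wild type at each mutant's settings.
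5. Collect roughly 10–20 larvae per genotype across several days, including switches between two odor-free solutions to reveal flow artifacts.
6. Use wild-type traces to choose one window for the transient and another for the sustained signal. For each, compute (Rf − R0)/R0, where Rf is mean YFP/CFP in that window and R0 is the mean just before odor arrives. If there is an off response, give it its own baseline just before washout.
7. Before declaring a component missing, verify that a wild-type-sized change would be visible in your faint recordings.

Put most confidence in defects that both lines share. Anything surviving in the null points to another pathway. If the lines differ, leftover expression, other neurons, genetic background and sensor level are all candidates. Cell-specific rescue would help test them, provided its promoter works in the null.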